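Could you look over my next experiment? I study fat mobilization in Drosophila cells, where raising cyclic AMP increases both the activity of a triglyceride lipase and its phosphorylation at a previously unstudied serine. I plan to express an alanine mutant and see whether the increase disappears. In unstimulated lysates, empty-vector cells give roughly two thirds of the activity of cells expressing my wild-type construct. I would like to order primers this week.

Your empty-vector signal is high enough that a completely dead mutant would appear to retain two thirds of normal activity. You could mistake it for a working lipase that had lost only its regulation.

Order primers for glutamine as well as alanine. In another lipase, phospholipase D1, alanine at Ser-505 reportedly eliminates basal activity, whereas S505Q removes the site and leaves the enzyme working. Support for glutamine goes no further than that site, so either could succeed in yours.

Because background dominates, silence the endogenous lipase and use RNAi-resistant constructs. Match expression, then assay resting mutant (M), wild type (W) and vector (V). Select the substitution for which (M − V)/(W − V) is close to one, given your replicate spread, before viewing any stimulated data. If neither passes, neither can isolate the effect of phosphorylation.

Next, raise cyclic AMP and report raw rates alongside fold changes. Verify that the kinase responds and that the mutant's phosphorylation decreases. Include a catalytically inactive lipase to show what total loss of function does to fat mobilization.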